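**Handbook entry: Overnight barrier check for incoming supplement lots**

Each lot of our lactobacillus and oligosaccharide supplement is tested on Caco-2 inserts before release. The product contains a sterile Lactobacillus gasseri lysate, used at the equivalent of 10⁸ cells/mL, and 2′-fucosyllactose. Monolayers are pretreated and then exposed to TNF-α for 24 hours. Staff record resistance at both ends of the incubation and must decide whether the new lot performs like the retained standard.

The bacterial component is a sterile lysate, so nothing grows overnight. Live lactobacilli would need titrating around 10⁵ cfu/mL under challenge, because heavy inocula can mask their synergy with oligosaccharides. Here the routine concentration stands.

1. Run both lots at that concentration on one plate, so they share the same conditions.
2. Include untreated and TNF-α-only wells to confirm that the challenge worked.
3. Divide final by baseline resistance after blank subtraction, because inserts start at different values.
4. Apply the established acceptance limits, since this is a direct comparison with the standard.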